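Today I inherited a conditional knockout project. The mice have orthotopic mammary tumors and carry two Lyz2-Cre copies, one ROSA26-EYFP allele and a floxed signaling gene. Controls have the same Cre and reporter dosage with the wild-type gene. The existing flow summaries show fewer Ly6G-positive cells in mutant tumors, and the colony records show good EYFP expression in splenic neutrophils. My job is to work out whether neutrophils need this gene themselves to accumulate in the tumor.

Most people would take the spleen as proof of targeting and call this a neutrophil-intrinsic effect. But even with homozygous Cre, I may find only a fifth of tumor neutrophils labeled, against half of tumor monocytes, macrophages and CD11b+ dendritic cells. Those better-targeted cells could be driving the change.

Reports differ between labs, so my first task is to measure labeling in our own tumors, in both genotypes at endpoint. I will define populations by surface markers and set the EYFP threshold on a Cre-negative tumor. Blood and lung will come from the same mice. I expect better labeling in lung neutrophils, and nearly uniform EYFP in alveolar macrophages would confirm a working system.

Next I will sort positive and negative cells and test genomic recombination, since dark cells might simply fluoresce weakly. Our floxed gene needs its own assay because loci recombine at different rates.

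Then I can compare EYFP-positive cells between mutants and matched controls. If neutrophils prove poorly targeted, I will test for an indirect effect by macrophage depletion or adoptive transfer.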